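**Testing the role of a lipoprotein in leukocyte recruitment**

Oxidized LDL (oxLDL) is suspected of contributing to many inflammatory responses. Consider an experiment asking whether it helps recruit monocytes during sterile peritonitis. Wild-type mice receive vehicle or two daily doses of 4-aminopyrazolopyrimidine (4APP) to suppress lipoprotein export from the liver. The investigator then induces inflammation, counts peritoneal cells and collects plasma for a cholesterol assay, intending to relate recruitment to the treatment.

Before interpreting the counts, establish whether oxLDL per mL of plasma fell. With all terms relative to vehicle:

Total oxLDL ≈ LDL concentration × oxidation per unit of LDL.

After 4APP, a mouse may carry half the LDL at nearly twice the oxidation. Its cholesterol falls while its exposure hardly changes.

Collect blood into EDTA and antioxidants. Dot blot equal plasma volumes with E06, which recognizes oxidized phospholipids, and with anti-apolipoprotein B (apoB), including native and oxidized LDL standards. Set the required fall in E06 signal from assay precision and the spread among controls. Report E06/apoB separately. As a cross-check, isolate LDL by gel filtration, measure lipid hydroperoxides at equal protein concentrations, and apply the formula.

Where the total persists, oxidation must also be targeted. One option is to compare drug with vehicle within mice lacking the oxidase Nox2. If recruitment then declines, adding back oxLDL should restore it, whereas native LDL at equal apoB should not.

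Evidence for the offset is narrow and its cause is unknown, so pilot each new model.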